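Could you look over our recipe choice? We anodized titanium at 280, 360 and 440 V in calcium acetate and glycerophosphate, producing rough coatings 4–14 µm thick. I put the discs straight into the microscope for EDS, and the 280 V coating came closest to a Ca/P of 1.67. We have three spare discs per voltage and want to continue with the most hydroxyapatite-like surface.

Keep all three candidates for now. Rough coatings measured from above can read up to about 0.5 higher than in section, enough to change your winner. Collect diffraction patterns, then cross-section the spares, mount them in conductive resin and polish. Run at least three metal-to-resin line scans per voltage at 12 kV. Within the outermost 2 µm, excluding voids, resin and inner oxide, divide mean calcium by mean phosphorus atomic percent. Rank on those ratios and report both measurements. Validation is limited, so confirm that diffraction supports your choice.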